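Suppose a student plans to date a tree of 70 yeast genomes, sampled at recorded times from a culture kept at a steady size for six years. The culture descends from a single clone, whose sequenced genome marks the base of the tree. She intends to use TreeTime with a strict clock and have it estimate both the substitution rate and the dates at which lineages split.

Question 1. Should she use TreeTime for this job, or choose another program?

She should use TreeTime as planned, supplying the rooted tree and setting `--keep-root` so that the program leaves the root at the founding clone.

Question 2. When does TreeTime run into trouble, and does that apply here?

The trouble comes when it must find the root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, it then fails diagnostics roughly 20-40% of the time, because it misplaces the root. With an unknown root, BactDating, treedater or LSD would be the better choice. Here the founder fixes the root, so there is nothing to search for. Given the correct root on such trees, TreeTime passes about as often as those tools.

Question 3. Does she also need to supply the rate, and what should she check?

She can let TreeTime estimate the rate, since the correct root is enough to remove the excess failures. As with any dating tool, she should finish by running posterior predictive and residual checks in DiagnoDating, testing the residuals on pseudo-posterior trees because a point estimate can be falsely rejected.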